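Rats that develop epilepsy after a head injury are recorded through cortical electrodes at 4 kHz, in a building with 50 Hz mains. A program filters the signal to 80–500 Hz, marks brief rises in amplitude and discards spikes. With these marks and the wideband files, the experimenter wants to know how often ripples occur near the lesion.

Model a burst as a sinusoid of frequency f₀ under a Gaussian envelope with standard deviation σ. Its amplitude spectrum is approximately

A(f) ∝ exp[−2π²σ²(f − f₀)²].

For σ = 10 ms and f₀ = 68 Hz, three quarters of the peak amplitude remains at 80 Hz. Even a perfect filter passes this tail, and spike rejection spares a true oscillation.

Filtering multiplies A(f) by the response H(f), which moves the maximum to around 80 Hz. Restricting the search to the passband does the same. Recovering f₀ therefore requires both unfiltered data and a wider search.

So take one raw second around each mark and compute a Stockwell transform, whose Gaussian window has standard deviation 1/f. At the filtered envelope's maximum, locate the peak within 60–500 Hz.

Slower activity also contributes power, so require a separating trough between 40 Hz and the peak, below 0.8 times peak power. The peak must also exceed half the nearest maximum below that trough. Apply these provisional, visually calibrated criteria across the envelope's half-maximum width.

Count peaks under 80 Hz separately as gamma. If their share is g, including them inflates the in-band count by 1/(1 − g), or a quarter when g is a fifth.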